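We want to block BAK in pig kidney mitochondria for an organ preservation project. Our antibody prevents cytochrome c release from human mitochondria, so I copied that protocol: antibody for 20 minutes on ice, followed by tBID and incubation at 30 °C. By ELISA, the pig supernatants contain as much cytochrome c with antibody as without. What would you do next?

Give the antibody 30 minutes with the mitochondria at 30 °C before any tBID goes in, starting at 0.1 mg/mL. Pig BAK may bind too slowly in the cold, leaving tBID free to trigger irreversible release before the antibody catches up. Run both species with cold and warm pre-incubations side by side, and include warmed samples lacking tBID, with and without antibody, to check that the mitochondria stay intact. Rescue is not assured, but your present negative is inconclusive. Decide on pig reactivity after this comparison, and report the temperature used.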